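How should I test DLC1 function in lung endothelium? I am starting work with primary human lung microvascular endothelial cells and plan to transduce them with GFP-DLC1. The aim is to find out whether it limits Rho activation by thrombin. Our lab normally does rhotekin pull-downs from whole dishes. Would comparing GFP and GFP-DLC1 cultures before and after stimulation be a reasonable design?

Keep that comparison, but pair it with imaging. In umbilical vein endothelial cells, your design misses a real effect: overexpressed DLC1 stops thrombin from activating Rho at the basal membrane, while the lysate still shows efficient RhoA activation. Whether lung cells share that discrepancy remains open.

Introduce a little dT-2xrGBD, a sensor that relocates to active Rho, and follow GFP-positive cells by total internal reflection fluorescence (TIRF). Include GFP alone, wild-type DLC1 and GAP-dead R677E. Record every 10 seconds through a 3-minute baseline and 12 minutes of thrombin. Track the footprint and compare signal divided by baseline at 2 minutes. Add vehicle and inert membrane marker controls.

Count your green cells too, and sort if many are dim or negative. Then lyse matched dishes at that same 2-minute point. If both assays show inhibition, pull-downs on enriched cultures will do. If only TIRF shows it, make TIRF your main readout, and describe the effect as basal-specific only once confocal imaging shows that other membranes still recruit the sensor.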